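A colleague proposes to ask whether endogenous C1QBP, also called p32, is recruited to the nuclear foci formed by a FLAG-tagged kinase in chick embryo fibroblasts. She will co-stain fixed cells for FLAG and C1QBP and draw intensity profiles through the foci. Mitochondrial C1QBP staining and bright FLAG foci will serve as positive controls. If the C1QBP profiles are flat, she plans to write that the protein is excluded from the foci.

Writing "excluded" could turn a failure of detection into a biological finding. One polyclonal antibody against this protein stains an overexpressed, truncated GFP fusion in chicken nucleoplasm and cytoplasmic clumps, yet misses its nuclear puncta. Whether that also happens with the endogenous protein is open, and neither proposed control addresses it. The mitochondria test the right antibody in the wrong place, while FLAG tests the wrong antibody in the right place.

She should add cells co-expressing the kinase and chicken C1QBP residues 76–278 carrying N-terminal GFP, a construct that reaches the nucleus. They must receive the same C1QBP antibody and protocol, with secondaries separable from GFP. Once she has confirmed staining of the diffuse fusion, she should draw profiles through kinase foci that show a GFP peak and look for a matching antibody peak.

Matching peaks would let her report flat endogenous profiles as "no detectable enrichment". If no kinase foci contain GFP, the antibody is still unvalidated there. If GFP peaks have no antibody peak, I would approve only "endogenous recruitment undetermined".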